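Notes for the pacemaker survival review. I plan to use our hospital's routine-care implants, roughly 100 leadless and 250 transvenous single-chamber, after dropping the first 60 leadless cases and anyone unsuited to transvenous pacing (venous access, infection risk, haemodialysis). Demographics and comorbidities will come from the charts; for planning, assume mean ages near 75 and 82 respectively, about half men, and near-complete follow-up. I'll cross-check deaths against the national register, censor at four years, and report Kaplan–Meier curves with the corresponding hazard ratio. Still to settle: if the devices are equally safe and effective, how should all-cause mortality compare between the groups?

Suppose the review finds a convincing survival advantage for leadless pacing, although the devices are equivalent. The register confirms every death, follow-up is complete, and the exclusions have removed the learning curve and patients who could receive only one device. None of those safeguards addresses how clinicians chose between devices for everyone else, and the seven-year age gap shows that this choice was far from random.

At these ages, mortality rises by roughly 8–11% per year of age. Seven years therefore multiplies the hazard by about 1.7 to 2.1, giving a leadless-to-transvenous hazard ratio near 0.5–0.6 without any device effect. For illustration, if four-year mortality were 40% in the transvenous group, it would be about 23–26% in the leadless group. That amounts to roughly 125 deaths, enough for the spurious advantage to have a good chance of reaching statistical significance.

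Comorbidity could work in the opposite direction, since younger patients given leadless devices may be unusually ill. It would have to nearly double their hazard to cancel the age difference, however, and excluding haemodialysis, infection risk and access problems removes many of the sickest leadless recipients. Partial cancellation is plausible, but complete cancellation is unlikely. Merely recording these characteristics does nothing to correct the Kaplan–Meier curves or their crude hazard ratio.

Equally safe and effective devices should therefore produce visibly lower all-cause mortality in the leadless group, with steadily separating curves and an unadjusted hazard ratio of roughly 0.5–0.6. The main analysis should instead use propensity-weighted curves and a hazard ratio adjusted for age, comorbidity and implant year, restricted to ages at which both devices were actually used. That estimate should move toward 1, with a fairly wide interval. Any remaining advantage could still reflect frailty that the charts did not capture.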